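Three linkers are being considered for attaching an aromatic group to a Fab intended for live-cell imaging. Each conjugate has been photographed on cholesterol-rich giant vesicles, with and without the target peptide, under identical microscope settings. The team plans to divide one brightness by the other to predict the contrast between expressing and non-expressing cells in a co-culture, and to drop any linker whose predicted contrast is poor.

Remeasure on vesicles containing about 3 mol% DSPE-PEG2000 before rejecting any linker. The reason follows from what contributes to the image.

Let R be equatorial membrane intensity divided by background. Approximately,

R(target) = 1 + S + L, and R(blank) = 1 + L,

where S is epitope-dependent binding and L is binding to lipid alone. Predicted contrast is therefore 1 + S/(1 + L).

On cells, L can be near zero, probably owing to the glycocalyx. On naked vesicles it can be large, and small-headgroup lipids such as cholesterol raise it. A useful conjugate then appears unselective. Subtracting the blank is unreliable, since a surface coat may alter S too.

We therefore need to suppress L physically. Unmodified Fab supplies the baseline, so vary PEG-lipid from 0 to 5 mol% in blanks and take the lowest amount at which the stickiest conjugate reaches it. Use the working concentration and at least 20 vesicles per condition. Recalculate contrast at that composition, confirming that an alanine-mutant epitope reads as blank.

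Support for this substitution is still slight, so verify the chosen linker on both cell types.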